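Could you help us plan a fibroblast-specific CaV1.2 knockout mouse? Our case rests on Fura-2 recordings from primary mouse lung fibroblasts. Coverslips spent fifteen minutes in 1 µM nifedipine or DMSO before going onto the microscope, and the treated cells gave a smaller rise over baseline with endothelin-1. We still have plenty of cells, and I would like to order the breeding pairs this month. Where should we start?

Hold the order. Limited evidence suggests that nifedipine itself can raise fibroblast Ca²⁺, which could shrink your response without any channel block. First apply 50 mM KCl, replacing equimolar NaCl, followed by endothelin-1. If only endothelin works, CaV1.2 is an unlikely contributor. On fresh coverslips, image two drug-free minutes and then ten minutes of nifedipine or DMSO without interruption. A drug-evoked rise makes your existing comparison uninterpretable. Start breeding only if depolarisation evokes entry and a blocker that does nothing alone reduces both that entry and the endothelin response.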